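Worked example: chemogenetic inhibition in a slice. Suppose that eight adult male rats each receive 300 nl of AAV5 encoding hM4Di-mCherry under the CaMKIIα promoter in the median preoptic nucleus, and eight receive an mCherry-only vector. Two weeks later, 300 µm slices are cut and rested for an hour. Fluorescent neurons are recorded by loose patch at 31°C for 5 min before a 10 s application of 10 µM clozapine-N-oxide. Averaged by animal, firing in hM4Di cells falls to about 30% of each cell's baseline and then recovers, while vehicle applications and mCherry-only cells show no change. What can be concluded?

Activating hM4Di with clozapine-N-oxide reversibly suppresses firing in these transduced median preoptic neurons, by about 70% under the recording conditions used.

The controls identify the cause. Vehicle does nothing, so the fall is not a disturbance from applying solution. The mCherry-only cells do not respond, so the effect requires the receptor. Recovery argues against rundown or a failing patch, and averaging by animal makes the rat the unit of replication. The direction also fits a Gi-coupled receptor, which can open potassium channels and hyperpolarise the cell.

Could infection or receptor expression have shifted spontaneous firing before any drug arrived? To explain this result, such a shift would have to appear with the agonist, disappear afterwards and spare the vehicle trials. Any effect of two weeks of expression is essentially constant over a few minutes of recording, and each cell is compared with its own baseline. Both groups also received virus. The conclusion therefore stands: the receptor is functional and provides acute, reversible, partial inhibition of these neurons.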